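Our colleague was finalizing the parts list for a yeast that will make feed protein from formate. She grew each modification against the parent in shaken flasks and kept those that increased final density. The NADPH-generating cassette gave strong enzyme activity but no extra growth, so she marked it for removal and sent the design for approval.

Before removing the cassette, compare both strains with and without 10 mg/L butylated hydroxytoluene, matching solvent and using three clones each. On formate, extra NADPH can cause oxidative damage that conceals its benefit, so her screen could discard a useful part. Divide the treated cassette-to-parent biomass ratio by the untreated ratio. If this exceeds one beyond its uncertainty, and the cassette strain wins under treatment, retain it and add antioxidant defenses. Reports are few and conflicting, so she should also measure reactive oxygen species in her own cultures.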